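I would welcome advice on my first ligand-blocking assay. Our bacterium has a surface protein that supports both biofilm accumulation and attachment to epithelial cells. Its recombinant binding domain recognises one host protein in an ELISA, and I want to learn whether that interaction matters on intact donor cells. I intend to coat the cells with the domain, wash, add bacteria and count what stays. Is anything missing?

The most important addition is a different adhesin that binds the same host protein, to serve as your principal blocker. A role in biofilm accumulation means yours may bind itself. Its domain could then mask the ligand while tethering bacteria through their own copies, making an important ligand look unimportant. Evidence for this mechanism is limited, but omitting zinc is not a reliable safeguard.

Use a strain without redundant adhesins, plus an adhesin-negative control. Share each of at least three donors' cells among buffer, the alternative blocker, your domain and a related nonbinder. Give 6 µM protein for 40 minutes at room temperature, wash, and incubate with bacteria for an hour at 37 °C. Blind the slides and examine at least ten cells per treatment, recording adherence as a percentage of buffer and the share of bacteria in aggregates.

If the alternative inhibits and the nonbinder does not, shared ligands are likely. If your domain gives unchanged totals with new aggregates, suspect tethering and test whether it captures only adhesin-positive bacteria when immobilised. If neither totals nor aggregation change, verify its activity and titrate it.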